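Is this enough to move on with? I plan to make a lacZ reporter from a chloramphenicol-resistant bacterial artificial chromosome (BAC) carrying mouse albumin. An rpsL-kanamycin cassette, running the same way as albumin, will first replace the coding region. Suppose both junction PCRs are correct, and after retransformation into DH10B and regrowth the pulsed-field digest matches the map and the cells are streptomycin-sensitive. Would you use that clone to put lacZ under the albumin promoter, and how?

**Best answer:** Yes, use it. There is a case in which a cassette laid out like yours causes trouble. At the human transthyretin gene in BAC RP11-571I2, the same-direction rpsL-kanamycin design fails to provide a stable intermediate, while the opposite design provides one. That is a reason to make both versions when starting at a new locus.

You, however, are describing a clone that has survived retransformation and regrowth with the right structure and a functioning rpsL gene. Whatever lies behind the transthyretin failure, its consequence is the lack of just such a clone. Reversing your cassette would gain you nothing.

Carry out the standard exchange:

1. Freeze a stock of the intermediate and grow a working culture with kanamycin and chloramphenicol.

2. Amplify lacZ with homology arms matching the DNA on either side of the cassette. Begin the forward primer with the 50 sense-strand bases before albumin's start codon and continue into the beginning of lacZ. Begin the reverse primer with the reverse complement of the 50 bases after albumin's stop codon and continue with the reverse complement of the end of lacZ. The reporter will then read in albumin's direction, as it must to use that promoter.

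3. Restore the recombination functions, for instance by reintroducing your recombination plasmid. Induce them and electroporate the purified fragment.

4. Let the cells recover without kanamycin, then plate on streptomycin and chloramphenicol. Losing the cassette returns DH10B to its normal streptomycin resistance, while chloramphenicol keeps the BAC selected.

5. Pick out true replacements by junction PCR, because cells with a damaged rpsL gene also grow on those plates.

6. Retransform a positive BAC, repeat the pulsed-field digest, and sequence lacZ and both joins.

Those are the normal finishing steps for any such reporter. Keep your intermediate and order the lacZ primers.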